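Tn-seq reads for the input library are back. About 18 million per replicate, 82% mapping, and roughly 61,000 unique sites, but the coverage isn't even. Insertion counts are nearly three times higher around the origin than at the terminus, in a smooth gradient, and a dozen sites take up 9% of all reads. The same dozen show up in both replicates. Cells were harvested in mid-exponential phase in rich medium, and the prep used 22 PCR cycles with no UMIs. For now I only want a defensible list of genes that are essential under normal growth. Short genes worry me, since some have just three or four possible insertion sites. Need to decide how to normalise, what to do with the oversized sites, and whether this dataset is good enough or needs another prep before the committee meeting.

This dataset is very probably good enough, and I wouldn't make another prep before the meeting. The gradient is expected, because rapidly growing cells carry more copies of DNA near the origin.

- Correct read counts for position with a LOESS fit or broad running median, excluding the oversized sites from the fit, then scale replicates using trimmed total reads (TTR). TRANSIT offers both LOESS correction and TTR. Check whether the fraction of sites occupied also drops near the terminus, since scaling can't restore missed insertions and you could overcall essentials there.

- The dozen sites cost you only 9% of the reads. Random PCR jackpots wouldn't recur in independent preps, so they are more likely abundant clones, insertion hotspots or mapping artefacts. Look for repeats, mispriming at transposon-like sequence and matches to the delivery vector. Remove artefacts, cap the rest, and show that the calls hold with and without them. Don't deduplicate by coordinate, as genuine reads share the same junction.

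- Base the calls mainly on the absence of insertions, which makes the 22 cycles and lack of UMIs much less important. Assuming this is mariner, run TRANSIT's Gumbel method on the combined replicates and cross-check with its HMM. Ignore insertions in roughly the first 5% and last 10% of each gene, and inspect borderline genes for essential domains or polar effects.

- Report empty genes with only three or four sites as undetermined. At 50% occupancy, they would be empty by chance about 12% and 6% of the time, whereas ten empty sites brings that to 0.1%.

For the committee, show occupancy, replicate agreement, a read subsampling curve and recovery of known essentials such as ribosomal protein and tRNA synthetase genes. Occupancy above roughly 35 to 40% is workable. If it is much lower and the curve has plateaued, you need more independent mutants, as another prep of the same library won't add sites.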